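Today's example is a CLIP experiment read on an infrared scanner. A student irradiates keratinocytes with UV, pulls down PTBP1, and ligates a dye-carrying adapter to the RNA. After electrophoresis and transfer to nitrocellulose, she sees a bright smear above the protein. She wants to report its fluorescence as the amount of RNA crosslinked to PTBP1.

Whatever the detector, nitrocellulose can also hold RNA that was never crosslinked. She should run equal amounts of irradiated and unirradiated cells side by side, scan below saturation, subtract local background, and divide unirradiated by irradiated signal over the region she would excise. That estimates the UV-independent share. Expect roughly a tenth, occasionally a fifth or more, though evidence is limited. Each product needs checking, since one carrying less RNA of its own may hold more of yours. This background inflates her fluorescence but usually changes input-normalized sequencing enrichment little.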